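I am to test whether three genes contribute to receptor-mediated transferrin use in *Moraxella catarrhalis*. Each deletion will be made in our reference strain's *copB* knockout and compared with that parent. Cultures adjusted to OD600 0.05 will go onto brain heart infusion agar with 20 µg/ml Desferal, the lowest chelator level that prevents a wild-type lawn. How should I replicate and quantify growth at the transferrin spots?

Unequal inocula would be the obvious objection, but the cultures are matched by density.

I am, though, judging one pathway by an endpoint that another might sustain. Fly neurons can show normal axonal calcium signals with hardly any spikes, probably because slow depolarisations admit calcium instead. Such masking needs a working alternative. Ordinarily these plates have one: cells lacking the receptor TbpA still grow, probably on released iron, with help from the transporter CopB.

But all my strains lack CopB, and in that background losing TbpA abolishes growth at this concentration. The parent's patch will be modest, but it will depend on the receptor.

I'll keep 20 µg/ml and run six replicates per strain. I'll resuspend each patch in 1 ml of buffered saline, read OD600, and compare each deletion with its parent.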